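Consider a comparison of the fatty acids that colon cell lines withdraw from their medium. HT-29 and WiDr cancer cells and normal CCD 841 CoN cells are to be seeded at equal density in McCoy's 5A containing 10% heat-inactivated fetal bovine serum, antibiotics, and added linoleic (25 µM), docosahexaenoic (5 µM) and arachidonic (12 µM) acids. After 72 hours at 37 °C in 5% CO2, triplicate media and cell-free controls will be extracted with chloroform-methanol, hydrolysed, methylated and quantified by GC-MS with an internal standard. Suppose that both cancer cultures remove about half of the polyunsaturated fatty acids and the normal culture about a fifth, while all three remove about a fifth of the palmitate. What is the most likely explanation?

The cancer cultures most likely take up polyunsaturated fatty acids preferentially, for use in membranes, storage and lipid signalling. Simply having more cells would tend to increase palmitate removal too, and the cell-free controls account for spontaneous oxidation and losses to plastic.

Could the supplement instead be injuring the normal cells and lowering their uptake? It totals only 42 µM, roughly one fatty acid per albumin molecule in 10% serum, so very little is free and substantial toxicity is unlikely. Dying cultures should also remove less palmitate, yet that figure matches across all three. The result therefore indicates selectively greater net removal of polyunsaturated fatty acids by these cancer cultures, about 2.5 times that of the normal culture.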